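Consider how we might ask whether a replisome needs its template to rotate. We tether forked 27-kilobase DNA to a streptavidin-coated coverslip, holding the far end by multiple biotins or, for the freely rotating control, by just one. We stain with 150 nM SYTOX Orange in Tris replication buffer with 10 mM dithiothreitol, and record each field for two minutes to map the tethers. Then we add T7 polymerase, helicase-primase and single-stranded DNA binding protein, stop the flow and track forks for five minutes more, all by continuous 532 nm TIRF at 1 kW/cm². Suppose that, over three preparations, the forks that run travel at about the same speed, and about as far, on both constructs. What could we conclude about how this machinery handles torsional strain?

Let's start with how quickly strain should build. Our 27 kilobases contain about 2,600 helical turns. A fork moving at roughly 100 base pairs per second pushes ten turns per second ahead of it, so, if nothing swivels, we reach 5% overwinding in about fifteen seconds. With no topoisomerase, we would expect an effect early in the run. But a single nick ahead of the fork releases all of it.

Now we put the light beside that. At 532 nm, 1 kW/cm² is roughly 3 × 10²¹ photons per square centimetre per second. With an absorption cross-section of a few times 10⁻¹⁶ cm², each dye is excited several hundred thousand times per second. At 150 nM SYTOX Orange, we have perhaps thousands of dyes on each DNA, with bleached ones replaced from solution. That gives roughly 10¹¹ excitations per molecule during mapping alone. Excited intercalators nick DNA, and to keep most tethers intact we would need less than about one break per hundred billion excitations. Even one per billion would nick them within seconds. Dithiothreitol offers some protection, but is very unlikely to close that gap, and a nicked tether can still look whole.

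We also score only forks that run. If a few intact molecules survive and stall early, we leave out precisely those that felt the strain.

So we cannot conclude that this replisome tolerates torsion or works without template rotation. Most likely both constructs were free to swivel before the proteins arrived, and we compared relaxed DNA with relaxed DNA. We should cut the light dose by orders of magnitude using sparse, dim snapshots, or omit the intercalator and follow a labelled protein. We should then confirm that constraint survives the full imaging schedule, for example through dye-induced plectonemes in parallel tethers, and count stalled forks alongside the runners.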